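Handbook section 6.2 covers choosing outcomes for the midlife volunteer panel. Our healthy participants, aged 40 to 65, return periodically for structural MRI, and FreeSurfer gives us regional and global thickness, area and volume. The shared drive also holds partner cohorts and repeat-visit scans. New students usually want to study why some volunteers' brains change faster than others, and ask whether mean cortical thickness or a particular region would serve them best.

Treat mean thickness as an average or slightly better than average region until you have estimated its slope variance and error from several cohorts. Whole-cortex averaging reduces both by similar factors, so its smoothness buys little reliability. Total area and supratentorial volume tend to stand higher among their regional counterparts, but need the same checks.

1. Use the longitudinal stream for all scans. Processing visits separately sacrifices a great deal of reliability.
2. Select reference participants of similar age who have at least four scans spanning more than four years. Over short intervals, apparent differences in change are mainly error.
3. Remove nonlinear age trends and sex and scanner effects, fit individual slopes in percent per year, and record their variance as S. Adjustment keeps those effects from passing as individual differences. Remaining noise adds around 10%, whereas selective dropout makes S too small.
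4. Record E as half the variance of percentage differences between visits days to weeks apart. That gap allows little ageing, while letting positioning and physiology vary as they would not within a session.
5. Subtract the mean scan time from each planned time, square, and sum to obtain T. Then tabulate S, E and reliability, S/(S + E/T). Keep all three columns, since rank follows S/E and a small E alone proves little.
6. Rebuild the table with other cohorts providing each component. Rankings from a single dataset often fail to carry over.
7. Compare E/T with squared slope standard errors in volunteers scanned three or more times. This tests whether the borrowed error describes our panel.
8. If reliability is low, lengthen follow-up first. Doubling a schedule's span quadruples T, whereas a midpoint visit adds nothing to it. Expect particularly weak short-term reliability in people under sixty.

The formula presumes linear change and independent visit errors. Do not assume these expectations extend to children, patients or other software.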